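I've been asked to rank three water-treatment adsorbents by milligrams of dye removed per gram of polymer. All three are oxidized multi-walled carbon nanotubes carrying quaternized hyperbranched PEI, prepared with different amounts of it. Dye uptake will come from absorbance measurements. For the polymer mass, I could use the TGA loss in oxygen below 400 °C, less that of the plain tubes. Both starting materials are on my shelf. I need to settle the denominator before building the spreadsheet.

A hasty division by TGA loss could badly understate uptake per gram of polymer. These coated tubes lose far more below 400 °C than nitrogen-derived polymer content plus the blank explains, likely because some tube carbon burns too.

I'll wash out free polymer, dry the adsorbents, and measure nitrogen mass percentage, N, in each, in the starting tubes and in the exact polymer applied:

Polymer wt% = 100 × (N_coated − N_tubes)/(N_polymer − N_tubes)

TGA will serve only as evidence of coating. My denominator will be the polymer mass estimated from nitrogen.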